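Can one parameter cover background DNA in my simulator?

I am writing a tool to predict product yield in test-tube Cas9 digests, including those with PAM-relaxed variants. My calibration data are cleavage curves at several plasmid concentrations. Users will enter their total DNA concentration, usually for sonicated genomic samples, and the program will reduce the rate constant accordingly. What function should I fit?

No function of mass alone is safe, because your plasmid calibration could greatly overpredict genomic yields. Concentrated sheared DNA can slash wild-type's plateau with little extra slowing of its fast phase, and can silence relaxed variants.

Collect a separate dose series for each DNA type and enzyme. Fit unnormalized cleaved fractions to Y = A(1 − exp(−kt)), adding another phase where resolved, and let both A and k depend on dose and source. Treat flat traces as upper bounds. The mechanism remains unknown, so validate predictions on your users' material.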